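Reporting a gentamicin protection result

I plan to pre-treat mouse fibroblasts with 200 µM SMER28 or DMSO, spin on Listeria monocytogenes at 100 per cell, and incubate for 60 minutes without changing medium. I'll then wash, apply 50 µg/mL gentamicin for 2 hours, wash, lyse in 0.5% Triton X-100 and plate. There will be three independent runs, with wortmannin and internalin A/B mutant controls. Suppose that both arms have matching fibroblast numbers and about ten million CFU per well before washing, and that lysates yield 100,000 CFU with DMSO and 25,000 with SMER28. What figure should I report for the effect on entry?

I start by noticing that the bacteria spend an hour in 200 µM SMER28, so direct killing or growth inhibition could masquerade as reduced entry. To explain the result, that would need to cut viable bacteria roughly fourfold. Yet both arms contain about ten million CFU after that exposure, before washing, which rules out an effect of anything like that size. Matching fibroblast numbers likewise argue against there simply being fewer cells to invade.

Next I wonder about events after entry, since SMER28 can stimulate autophagy and the colonies represent bacteria that both entered and survived. Explaining the whole difference would require killing an extra three quarters of the internalised bacteria, or preventing two full doublings. The drug is washed out before the two-hour gentamicin step, Listeria needs time to escape the vacuole before multiplying, and wild-type bacteria evade autophagy fairly well. I can imagine a modest contribution, but it is unlikely to produce a fourfold difference in this window.

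The recoveries are 100,000 out of ten million, or 1%, with DMSO, and 25,000 out of ten million, or 0.25%, with SMER28. I would report that SMER28 reduced entry by about 75%, to 25% of the vehicle control, measured as gentamicin-protected CFU. I would calculate that ratio within each of the three runs and give its spread, with the wortmannin and internalin mutant results alongside.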